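A high automated branch count in fluorescent skin images is easily mistaken for a dense vessel network. Software trained on eye and chick membrane photographs can split one wide vessel into many, perhaps because it never learned such widths.

Similarly, experience with HIV antibodies can exaggerate how readily macaques will reject other gene-delivered antibodies, possibly because the HIV ones carry so many mutations. In both, the unfamiliar case is made to resemble the familiar.

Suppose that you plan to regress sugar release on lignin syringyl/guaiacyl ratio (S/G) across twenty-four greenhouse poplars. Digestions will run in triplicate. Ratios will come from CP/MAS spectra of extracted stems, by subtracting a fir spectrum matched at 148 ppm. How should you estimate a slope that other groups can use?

The horizontal axis depends on a standard from another class, and so may lean toward it. Fir supplies the expectations here, as the photographs and HIV antibodies did above. Its 153 ppm shoulder probably removes real poplar S. Ratios can keep their rough order but fall by half and crowd together, which would make your slope too steep.

Replace subtraction with constrained fitting before regressing:

1. Model S at 153 ppm and G at 148.5 and 146.5 ppm.
2. Refine on one typical spectrum, moving positions only about 0.1 ppm.
3. Fix positions, widths and shapes, and fit each sample's amplitudes.
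4. Calculate the area ratio A(153)/[A(148.5) + A(146.5)].
5. Since results vary between labs, check high and low samples by HSQC, and use the fitted ratios for the slope if they agree.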